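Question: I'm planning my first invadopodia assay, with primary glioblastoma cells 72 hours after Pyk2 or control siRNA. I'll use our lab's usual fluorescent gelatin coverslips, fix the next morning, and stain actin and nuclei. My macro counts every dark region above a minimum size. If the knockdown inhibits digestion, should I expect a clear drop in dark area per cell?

Best answer: You're inferring that something was destroyed because it's missing from a surface. Anything lightly attached can also go missing intact, once it meets a stronger challenge than usual. Enzymes bound to zeolite particles by a peptide show this well. They withstand routine washes, yet can still leach after mild crosslinking, and the particles then look as though their enzyme has been inactivated.

Your usual coverslips have likewise passed only the usual challenge. If the treated cells pull gelatin off, your macro will credit them with digesting it, and a real inhibition could appear as no change or an increase.

This can happen with Pyk2 knockdown. Some primary glioblastoma lines fold and tear the film, probably because tension rises, while their controls cause no trouble. Before running the macro, code the files and view raw gelatin alongside actin for both groups. Digestion usually gives dots or patches without bright borders, often near actin puncta. Suspect a tear where a crisp edge meets bright, wrinkled gelatin. Don't rely on a size cutoff, because digested spots merge. Outline tears and folds, keep them out of the background and degradation masks, count nuclei from the same scorable regions, and report torn area separately.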